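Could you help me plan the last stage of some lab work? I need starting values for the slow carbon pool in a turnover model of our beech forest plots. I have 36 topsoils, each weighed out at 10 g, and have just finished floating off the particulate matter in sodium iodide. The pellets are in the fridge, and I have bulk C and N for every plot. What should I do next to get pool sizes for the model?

Skip the customary water rinses. They release organic matter from sodium-loaded pellets, and three could discard around a tenth of your soil's carbon, leaving the model's slow pool too small.

First, run your NaI powder through the analyser, with halogen trapping agreed, to confirm it carries no C or N. Then aspirate the remaining liquid, dry each pellet at about 50 °C, weigh it salt and all, and grind it completely. Your pool size is measured C × that salty mass in grams / 10 g. Check the summed fractions against bulk carbon before modelling.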